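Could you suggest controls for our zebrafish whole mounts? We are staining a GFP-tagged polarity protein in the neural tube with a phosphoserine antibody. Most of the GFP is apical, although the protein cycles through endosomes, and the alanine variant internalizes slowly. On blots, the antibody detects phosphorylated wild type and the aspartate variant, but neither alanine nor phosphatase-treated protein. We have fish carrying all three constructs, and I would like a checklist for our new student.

The usual checklist makes untreated wild type positive and both mutants negative, which could reject good staining. Your phosphorylated protein may exist only briefly inside cells, leaving the bright apical surface blank. Try aspartate as the detection control, since your antibody binds it and phosphatases cannot erase it. Then stain wild type with and without a treatment that traps GFP internally, scoring surface and interior separately. Treat alanine and knockout embryos likewise. Once validated, pass runs where mimic staining follows GFP and trapped wild type gains GFP-associated signal that the negatives lack.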